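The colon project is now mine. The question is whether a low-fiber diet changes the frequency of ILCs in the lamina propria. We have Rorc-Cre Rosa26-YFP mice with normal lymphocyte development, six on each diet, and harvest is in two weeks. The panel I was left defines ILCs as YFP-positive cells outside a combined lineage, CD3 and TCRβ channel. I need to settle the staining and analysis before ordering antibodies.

What bothers me is that YFP will be on the αβ T cells as well. There are so many of them that a small minority with downregulated CD3 and receptor could supply around half of this gate, perhaps more, and a crowded dump channel makes dim cells easy to miss. A diet effect on those cells would look just like a diet effect on ILCs. I need CD5, since activated T cells hold on to it even when little receptor remains on the surface.

I will order it in a color that nothing else uses, keep CD3 and TCRβ in the stain, and prepare a fluorescence-minus-one tube for CD5.

At analysis I will work down through live cells, singlets and CD45-positive cells to the YFP-positive events lacking lineage markers, CD3 and TCRβ. Then I will open a CD5 plot of those events. The control tube will show me the background, and each colon's own T cells will show me what positive looks like. Only the negative side counts as ILCs.

Each mouse gets its own CD5-positive fraction, f, and its corrected frequency is the apparent frequency times (1 − f). My expectation of about half rests on sparse evidence, so it cannot stand in for a measurement. I will compare diets on the corrected values and put the CD5 plot in the figure. Any older files without CD5 will be labeled by their markers, with a warning that they may include many T cells.

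For confirmation, I will sort both CD5 fractions and run quantitative PCR for Trac and Trdc beside αβ T cells, γδ T cells and a non-T-cell control. Those transcripts can support T cell identity, though they cannot prove rearrangement. If I can get RAG-deficient reporters, their gate should be free of CD5-positive cells and resemble what I keep. Calling my cells current ILC3s would also take an RORγt stain.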